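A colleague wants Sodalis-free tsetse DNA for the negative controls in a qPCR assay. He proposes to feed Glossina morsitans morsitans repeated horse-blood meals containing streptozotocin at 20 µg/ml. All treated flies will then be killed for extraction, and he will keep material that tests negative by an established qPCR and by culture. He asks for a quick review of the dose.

The dose suits this purpose. It would be a mistake for founding a line, because 2.5–20 µg/ml atrophies ovaries and halts deposition after one cycle despite normal Wigglesworthia density. Breeders need 0.5 µg/ml in every meal, with larvae counted through at least cycle two.

These flies, though, go straight to extraction, so their fertility cannot affect the result. Repeated feeding should eliminate Sodalis, and he already intends to verify that in the material he keeps. He should proceed at 20 µg/ml as proposed.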